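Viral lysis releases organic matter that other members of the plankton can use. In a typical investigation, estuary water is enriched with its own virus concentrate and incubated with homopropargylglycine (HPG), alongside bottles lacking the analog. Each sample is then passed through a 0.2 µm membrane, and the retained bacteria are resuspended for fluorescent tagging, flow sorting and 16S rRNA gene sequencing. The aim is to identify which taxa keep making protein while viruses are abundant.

The choice of labeling conditions depends on the object being detected. Free virions carry so little protein that a brief click reaction can leave them buried in cytometer noise. For sorting them, six hours under argon with very dilute dye is a sensible starting point. In this experiment, however, viruses are only the treatment, and the sorted objects are bacteria. An active cell holds far more HPG than a virion, so the ordinary 30-minute reaction is appropriate.

1. Wash the resuspended cells in filtered PBS to remove free HPG. Fix and permeabilize them by a procedure compatible with later PCR, such as ethanol treatment, and return them to PBS.
2. Prepare fresh sodium ascorbate and aminoguanidine solutions. Separately, premix the CuSO₄, THPTA and dye, and leave them for three minutes in the dark.
3. Combine these with the cells. Typical final concentrations are 0.1 mM CuSO₄, 0.5 mM THPTA, 5 mM ascorbate, 5 mM aminoguanidine and 1–5 µM AF647-picolyl-azide.
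4. Close the tube, invert it gently and incubate for 30 minutes at room temperature, protected from light. Process the cells from the HPG-free bottles in parallel.
5. Wash three times in PBS, counterstain the DNA with a SYBR dye and strain out clumps.
6. Identify cells by scatter and DNA fluorescence. Place the AF647 threshold above the HPG-free sample, which reveals both nonspecific staining and chlorophyll fluorescence in that channel.
7. Collect the positive cells and a sample of all cells. Inspect a few under the microscope, then lyse the rest, amplify the 16S rRNA genes and sequence them.

Taxa enriched in the positive fraction relative to the whole community are those with a larger share of detectably active cells. Extending the reaction to six hours would lengthen the working day to gain sensitivity that these targets seldom need.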